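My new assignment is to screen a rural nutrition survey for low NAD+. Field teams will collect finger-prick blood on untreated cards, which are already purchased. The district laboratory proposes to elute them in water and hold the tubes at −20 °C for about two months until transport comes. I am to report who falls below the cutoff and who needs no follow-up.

I could end up clearing the very people who need help. Stored like that, healthy donors' eluates read about 1.5 to nearly 3 times too high, and I suspect surviving enzymes. A similar increase could lift a deficient sample above the cutoff. Two volumes of acetonitrile before freezing prevent the rise, but adding it on arrival will not reverse it. For anything stored in water, I will extract spare spots with validated storage or request new blood. I am instructing the district laboratory to add 200 µL of acetonitrile per 100 µL of eluate before freezing.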